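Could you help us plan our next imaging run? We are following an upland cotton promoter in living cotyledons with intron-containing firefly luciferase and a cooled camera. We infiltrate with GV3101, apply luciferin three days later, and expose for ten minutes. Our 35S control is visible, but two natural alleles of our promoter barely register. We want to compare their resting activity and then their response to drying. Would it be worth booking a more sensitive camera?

Change the strain before the camera, since luciferase depends on DNA delivery just as GUS does.

1. For resting activity, move both alleles and a promoterless control into LBA4404. With GUS in cotton cotyledons, the rough expectation is a tenfold gain over GV3101 and a fourfold gain over EHA105. That guidance has a narrow basis, so verify it by imaging one allele in all three.

2. Image on days three, four and five, and pick the best separation from background in healthy tissue. Keep exposure and luciferin constant, use at least three seedlings per allele, and subtract the same-strain promoterless signal.

3. For drying, put both alleles in EHA105 with 0.01% Tween 20, including the watered controls. LBA4404 triggers more wound-responsive transcription, which could lift the baseline and hide induction. Silwet L-77 has the same drawback, so add it only if you still cannot see enough.

4. Quantify GhWRKY40 relative to GhUBQ7 in infiltrated versus untouched seedlings as 2^(−ΔΔCt). If the alleles differ in defense motifs, confirm their resting difference under the EHA105 conditions too.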